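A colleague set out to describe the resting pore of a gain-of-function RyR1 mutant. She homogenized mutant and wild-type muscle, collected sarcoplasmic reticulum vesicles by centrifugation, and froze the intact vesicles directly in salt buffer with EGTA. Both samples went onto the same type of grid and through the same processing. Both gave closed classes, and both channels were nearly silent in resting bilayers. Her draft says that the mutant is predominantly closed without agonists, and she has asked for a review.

Her reading is sound. Resting recordings can be a poor guide when a sensitized receptor has been solubilized in CHAPS, even with added lipid. That preparation appears to favor opening, so a mutant with weakened closed-state contacts can become mostly open while wild type stays closed. Her receptors, however, were frozen in their own membranes and never met detergent. That source of activation is absent, and she can complete the ordinary analysis.

First, she should confirm that free calcium was comparable in the freezing buffer and the recording solution, and state both values.

Second, she should classify each dataset without forcing a single state, then refine every well-populated class using independent half sets. The methods should say how many particles were discarded and why.

Third, she should verify each assignment from the inner helices and gate radius, provided that local resolution supports the measurement. The position of the cytosolic shell alone cannot establish whether the pore is shut.

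Fourth, if the maps need more data, she should calculate the micrographs as N/(p × f). Here N is the number of particles required, p is the usable yield per micrograph, and f is the closed fraction in her existing data. Vesicles may give a low yield, but she has no reason to budget for a scarce closed state.

Fifth, she should align the closed mutant map with the closed wild-type map and describe only differences that both maps resolve. Comparing the same state keeps gating movements out of the mutation analysis.

Finally, she should retain the word "predominantly." Classification can miss rare openings, so these maps neither exclude a small leak nor measure open probability in living muscle.

She needs no detergent comparison or additional stimulated recordings to support this claim. The structures and the resting recordings agree, and the conclusion can stand.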